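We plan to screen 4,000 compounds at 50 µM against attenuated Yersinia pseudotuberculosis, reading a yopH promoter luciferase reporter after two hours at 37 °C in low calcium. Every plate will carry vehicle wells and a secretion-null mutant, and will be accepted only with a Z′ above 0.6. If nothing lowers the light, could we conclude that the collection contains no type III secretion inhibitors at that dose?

Most people would ask whether the assay had simply failed, but your acceptance rule covers that.

My concern is that you would be declaring a process intact from one of its consequences. When a fraction of normal activity sustains the whole consequence, much can be lost unseen. Yeast with faulty peroxisomal transport, for instance, can deliver cargo normally because they have far more of the carrier Pex7 than they need.

Your light depends on secretion through feedback, which probably engages only under a strong block. The evidence is thin, but expression seems to fall at about 70% inhibition, and compounds that cut secretion by 30–50% can leave it unchanged. A blank screen would therefore argue against strong inhibitors only, and a looser cutoff is unlikely to reveal the rest.

Compounds that block only translocation into host cells would need a cell-based screen, but to cover modest secretion inhibitors, measure secretion for all 4,000 compounds with a YopM–β-lactamase fusion. Spin the treated cultures, mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes. Aim to detect about 30% inhibition, and pursue reproducible hits whatever the luciferase shows.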